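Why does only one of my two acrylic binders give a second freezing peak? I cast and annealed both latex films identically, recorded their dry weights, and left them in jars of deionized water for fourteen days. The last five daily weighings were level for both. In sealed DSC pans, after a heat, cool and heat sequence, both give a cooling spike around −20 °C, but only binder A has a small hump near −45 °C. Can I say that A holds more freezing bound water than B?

You can, for the conditions you tested. The time to doubt a missing hump is when someone seals dry film with a drop of water and scans it soon afterward. That preparation can lose the cold peak entirely and understate total bound water, probably because the interior is still short of water. Both your films had two weeks in their jars and reached constant weight, so that explanation does not apply to B.

Work up the cooling curves in the ordinary way. Convert each peak to a water mass by dividing its heat by the crystallization enthalpy, and say which value you used. The spike gives free water, while the hump gives freezing bound water. Include any second component between roughly −40 and −50 °C, since hydrophilic comonomers can split that signal. Nonfreezing water is the wet mass minus the dry mass minus both freezing populations.

Express everything per gram of dry polymer, and list B's freezing bound water as below detection. B may still hold plenty of nonfreezing water, so compare the totals separately.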